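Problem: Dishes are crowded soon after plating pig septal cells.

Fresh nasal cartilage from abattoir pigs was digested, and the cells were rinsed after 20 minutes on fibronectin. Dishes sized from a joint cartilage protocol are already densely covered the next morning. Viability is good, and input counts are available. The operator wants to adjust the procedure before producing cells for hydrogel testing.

Likely cause: The protocol may underestimate attachment. Roughly half of human septal cells can adhere, several times the articular rate and far beyond progenitor marker predictions. The pig value must be measured separately.

Remedy: On the next digest, count everything removed in the medium and rinses, deduct it from the input and verify against microscope fields. Divide by your seeding density to find the area. For example, 2.5 million retained cells at 5,000 cells/cm² require 500 cm².

Then establish whether the step is worth keeping. With human septum, adherent, nonadherent and unsorted cultures end up alike in growth and routine stem cell markers, and adherent cells have not proved better matrix producers than unsorted ones. Carry all three pig populations to the same passage and compare glycosaminoglycan and staining in your hydrogel. Include both collagen I and collagen II, for which findings are inconsistent, and test bone, fat and cartilage formation, since reports disagree about nonadherent cells. Use unsorted cells unless selection reliably helps.

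Caution: Data are sparse and outcomes differ among laboratories, so confirm your decision in several animals.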